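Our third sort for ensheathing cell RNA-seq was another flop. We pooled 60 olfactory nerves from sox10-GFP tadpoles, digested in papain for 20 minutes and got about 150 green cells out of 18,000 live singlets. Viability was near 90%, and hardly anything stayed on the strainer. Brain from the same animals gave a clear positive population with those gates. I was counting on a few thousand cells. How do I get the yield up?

My best bet is that these nerves contain few GFP-positive cells, so a better digest won't get you thousands. In the larval Xenopus olfactory nerve, sox10-GFP can label just a few round surface cells and miss the far more numerous vimentin-positive cells that wrap the axons. You recovered 2.5 per nerve, and the good viability, clean strainer and brain control argue against a general technical failure.

Results with this reporter vary between labs, so before sorting again, count green cells against DAPI and vimentin in a few intact nerves, with anti-GFP in far-red.

- If only a handful are labeled among many spindle-shaped, vimentin-positive cells, the reporter probably misses most ensheathing cells. You need another label or a marker-free approach.
- If many appear only with anti-GFP, they are too dim for your brain gates. Reset the gate against nontransgenic nerves and collect the dim fraction.
- If dozens are natively bright, you are losing them selectively. Try adding collagenase at about 1 mg/ml, use BSA-coated tubes and widen the scatter gate.

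I'd most likely drop the GFP gate, run single-cell RNA-seq on all live cells, and identify the glia afterward with several candidate markers, such as vimentin (also in fibroblasts), sox10, fabp7 and mpz. Your 18,000 singlets are enough for a droplet run and may already include the cells you want. Trim away epithelium and bulb to enrich for them.

If you need bulk data, 150 cells sorted straight into lysis buffer can support a Smart-seq library, but it will represent only the green subset, which may not be ensheathing cells.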